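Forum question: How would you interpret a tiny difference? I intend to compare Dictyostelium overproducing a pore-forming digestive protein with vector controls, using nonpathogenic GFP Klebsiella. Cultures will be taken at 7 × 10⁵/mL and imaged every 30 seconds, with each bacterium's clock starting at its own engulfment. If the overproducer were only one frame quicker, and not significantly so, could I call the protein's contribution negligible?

Best answer: People will suggest that unequal feeding rates distort the timing, but starting each clock at engulfment removes the wait to be eaten. Look instead at how near your baseline sits to zero. You can't subtract much from a short interval, so a small observed gain there may reflect limited opportunity as easily as a weak effect.

Your controls will take just 3–5 minutes. One frame is a tenth or more of that, yet easily lost in noise. Calling it negligible could bury a real effect.

Make the controls take longer, then ask again. Harvesting at 2–5 × 10⁶/mL can put their half-life near 17 minutes without noticeably hindering ingestion. Pilot that range on vector cells alone, and settle on the lowest density giving a 15–20 minute median with normal behaviour. Grow both lines to it and count carefully, since letting the control get denser can create a false advantage for your protein.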